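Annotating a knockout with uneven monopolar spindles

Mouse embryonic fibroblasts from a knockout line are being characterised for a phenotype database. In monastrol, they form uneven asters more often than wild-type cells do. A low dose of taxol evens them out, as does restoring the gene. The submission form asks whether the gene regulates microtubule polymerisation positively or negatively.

Selecting "negatively" now could record the opposite of the gene's function.

**Cause:** Cells lacking a protein that builds and stabilises microtubules can show this same taxol-responsive defect. Restoring the gene confirms which gene is responsible without revealing how it acts.

**Fix:** Enter a role in spindle microtubule dynamics and leave the sign blank until two independent lines of evidence match.

- In cells, depolymerise spindles on ice for one hour and add warm medium. Measure prometaphase spindle volume at zero and successive times. Slower knockout recovery from comparable remnants favours a positive regulator.
- In vitro, monitor tubulin at 340 nm with 1 µM protein and 1 mM GTP at 37 °C. Assembly where buffer and BSA controls fail favours a positive regulator. Suppression where they succeed favours a negative one. Look for filaments under a microscope, as aggregates scatter light too.

**Limits:** The concern comes from scant evidence in human cells, and experience elsewhere is mixed. It may not apply to your fibroblasts, so check whether their mitotic EB3 comets actually move faster.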